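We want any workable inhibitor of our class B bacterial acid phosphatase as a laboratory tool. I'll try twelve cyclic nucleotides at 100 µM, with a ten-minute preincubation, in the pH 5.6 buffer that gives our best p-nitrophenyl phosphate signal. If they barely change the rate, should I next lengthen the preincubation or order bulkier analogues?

Both options keep the reaction conditions that you selected for signal strength. If those conditions happen to mask an effect, every refinement made within them inherits the handicap.

Your acidic buffer could be doing that. These enzymes can be inhibited far more strongly at pH 8, despite working more slowly, and a ligand may even stimulate in acid while inhibiting in mild alkali. The examples are few and unexplained, but you could end up replacing compounds that work.

Vary pH first. Run the same twelve side by side at pH 5.6 and in phosphate-free buffer at pH 8, raising the enzyme or incubation time until both give measurable, linear rates. Quench with 3 M NaOH and compare each with its own vehicle control. Give up on a compound only after it has failed in both, and pursue any hit at the pH where it inhibits.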